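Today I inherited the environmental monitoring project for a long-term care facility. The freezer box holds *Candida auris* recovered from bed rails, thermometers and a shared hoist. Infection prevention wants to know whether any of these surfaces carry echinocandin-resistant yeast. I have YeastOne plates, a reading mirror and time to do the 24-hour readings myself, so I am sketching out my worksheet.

I need a column for growth, because inhibited wild-type cells can make every caspofungin well pink, and I could wrongly report a resistant reservoir. For those rows, I'll ignore color and record the lowest concentration whose button is about half the control's, going off-scale only if none is reduced that much.

I'll cross-check with micafungin and anidulafungin by color, sending anything above 0.25 mg/L for *FKS1* sequencing. The evidence is thin and growth reading is off-label, so I'll first try both rules on sequenced mutants and wild types.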